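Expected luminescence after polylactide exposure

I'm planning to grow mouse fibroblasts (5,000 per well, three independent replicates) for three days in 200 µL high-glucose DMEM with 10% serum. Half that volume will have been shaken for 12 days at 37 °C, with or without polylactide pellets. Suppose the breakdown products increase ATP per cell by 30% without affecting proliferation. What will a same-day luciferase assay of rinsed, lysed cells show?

Three days without feeding raises the question of whether glucose could run down unequally between the groups. High-glucose DMEM is about 25 mM, so each well starts with roughly 5 µmol, and shaking without cells consumes essentially none. Assuming an average of 20,000 cells, each using roughly 5 to 10 pmol daily, consumption totals about 0.3 to 0.6 µmol. Even double that would leave glucose plentiful in both groups, so fuel supply will not separate them.

Cell numbers are equal, and rinsing removes the extract before the reaction. Within the assay's linear range, treated wells should therefore give about 30% more background-subtracted luminescence, or 1.3 times the control signal.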